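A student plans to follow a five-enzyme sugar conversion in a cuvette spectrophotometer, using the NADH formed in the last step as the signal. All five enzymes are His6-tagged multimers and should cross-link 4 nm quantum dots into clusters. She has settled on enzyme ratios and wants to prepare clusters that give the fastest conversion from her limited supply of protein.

**Why not simply pool the enzymes and add the dots?**

Assembly affects flux. Adding enzymes in pathway order beats premixing, while reverse order does worse. This is known for seven E. coli glycolytic enzymes, with the advantage over premixing applying to CdSe/ZnS nanoplatelets. Results differ between labs, so her cascade needs checking.

**How should she build the clusters?**

She should put one fifth of the dots in buffer, add the first enzyme, mix gently and wait 10 minutes, then repeat with fresh dots for each successive enzyme. The clusters need at least 3 hours at 4 °C in the dark before receiving substrate and cofactors. She should also titrate the dots at fixed enzyme concentrations, since their amount can change output severalfold.

**How should she decide whether to keep this procedure?**

She should make three independent preparations each of pathway-order, reverse, premixed and portioned-dot assemblies, matching amounts and incubation and including a particle-free control. She should keep the best ordered procedure provided its lead over the premix exceeds the variation between preparations.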